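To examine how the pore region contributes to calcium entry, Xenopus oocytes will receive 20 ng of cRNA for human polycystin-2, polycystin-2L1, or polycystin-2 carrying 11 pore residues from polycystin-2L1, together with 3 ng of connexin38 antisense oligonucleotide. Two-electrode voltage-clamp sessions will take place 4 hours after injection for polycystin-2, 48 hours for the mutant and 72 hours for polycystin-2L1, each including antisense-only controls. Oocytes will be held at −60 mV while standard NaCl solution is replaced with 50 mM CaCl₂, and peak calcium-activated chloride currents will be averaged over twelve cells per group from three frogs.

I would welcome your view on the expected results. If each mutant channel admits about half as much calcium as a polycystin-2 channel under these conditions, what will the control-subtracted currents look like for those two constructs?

I'll follow the signal from the RNA. It must be translated, and the protein must fold, form tetramers, leave the endoplasmic reticulum and reach the surface. Only then can it admit calcium and open chloride channels. The current therefore reflects surface channel number multiplied by calcium entry per channel.

Do equal RNA doses give equal numbers here? Surface expression usually builds over one to three days, and polycystin-2 tends to linger in the reticulum. At 4 hours very little will have arrived, whereas the mutant has had twelve times as long. A twofold excess of mutant channels would cancel their halved calcium entry, and my rough expectation is tenfold or more. Subtracting antisense-only controls removes endogenous current but cannot correct for channel number.

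So I expect polycystin-2 to give a control-subtracted current near zero and the mutant to give the larger one, provided it rises above background. That would falsely suggest that the substitution increases calcium entry. I would record all constructs at the same interval, say 48 to 72 hours, in the same oocyte batches, and normalise to surface protein measured by biotinylation. Only then might the mutant read roughly half, within the chloride response's approximately linear range.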